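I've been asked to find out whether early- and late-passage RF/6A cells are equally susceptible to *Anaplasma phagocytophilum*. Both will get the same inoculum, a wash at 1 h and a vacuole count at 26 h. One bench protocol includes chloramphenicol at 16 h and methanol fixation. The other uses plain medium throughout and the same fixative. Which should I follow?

The obvious fear is that an antibiotic would prevent infection, but it arrives fifteen hours after the inoculum is washed off. The long gap before counting matters more, since anything that cells export during a wait is missing from the final picture. Monkey blood cells stained for interferon can look unresponsive simply because they secreted it before anyone blocked its exit.

My equivalent of that interferon is the contents of each vacuole. With plain medium I would underestimate susceptibility, and might mistake a difference in emptying for a difference in infection.

So I'll use the first protocol. Vacuoles in RF/6A cells begin releasing progeny at around 18 h, and untreated counts are about fourfold low by 26 h, with secondary vacuoles mixed in. I'll add chloramphenicol to 105 µM in both sets at 16 h, leave it on until fixation, and confirm that the vacuoles have stayed full.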